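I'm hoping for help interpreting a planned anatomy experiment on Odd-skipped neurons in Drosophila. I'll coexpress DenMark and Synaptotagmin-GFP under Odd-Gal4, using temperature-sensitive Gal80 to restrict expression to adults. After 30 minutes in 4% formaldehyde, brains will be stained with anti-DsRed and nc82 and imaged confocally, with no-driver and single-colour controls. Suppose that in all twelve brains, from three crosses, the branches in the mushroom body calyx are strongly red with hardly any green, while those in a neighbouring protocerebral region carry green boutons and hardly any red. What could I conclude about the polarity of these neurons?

You could conclude that these neurons are clearly polarised, with predominantly dendritic branches in the calyx and predominantly axonal, presynaptic branches in the neighbouring protocerebral region. The anatomy would indicate that they receive input in the calyx and send output to the protocerebrum.

DenMark is an mCherry-tagged protein that accumulates in the somatodendritic compartment and is recognised by anti-DsRed, while Synaptotagmin-GFP marks synaptic vesicles. The question I would ask of any DenMark image is whether overexpressed marker has spilled into axons and made them look like dendrites. If that were happening to a meaningful degree here, the bouton-bearing protocerebral branches should be red as well, and they hardly are. Likewise, if the calyx branches were really axon terminals containing stray DenMark, they should carry Synaptotagmin-GFP, and they have almost none. To mislead you, DenMark would have to enter one axonal arbor selectively while the vesicle marker avoided that same arbor. The complementary pattern makes this very unlikely, so spillover doesn't alter the interpretation.

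The rest of the design supports that reading. Each marker is bright in one region of the same brain, so its near absence from the other is not a general failure of expression or detection. Restricting expression to adults limits any effect of the markers on how the arbors develop. The no-driver and single-colour controls cover leaky expression, nonspecific staining and bleed-through, and nc82 outlines the neuropils so that you can place each arbor. Seeing the same arrangement in all twelve brains from three crosses is ample consistency for such a strong qualitative difference.

You could reasonably write: "In adults, Odd-Gal4 neurons have dendritic arbors in the mushroom body calyx and presynaptic terminals in the adjacent protocerebrum, consistent with information flowing from the calyx to that region."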